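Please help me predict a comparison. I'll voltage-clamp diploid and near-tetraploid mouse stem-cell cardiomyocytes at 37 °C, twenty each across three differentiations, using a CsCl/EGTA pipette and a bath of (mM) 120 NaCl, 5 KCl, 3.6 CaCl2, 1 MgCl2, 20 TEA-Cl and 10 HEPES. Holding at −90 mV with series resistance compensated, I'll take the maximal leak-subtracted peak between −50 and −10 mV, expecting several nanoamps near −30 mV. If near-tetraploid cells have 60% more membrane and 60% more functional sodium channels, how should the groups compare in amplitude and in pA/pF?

Peak current scales with channel number and capacitance with membrane area, so both should rise 1.6-fold, assuming unchanged gating. Your bath leaves L-type calcium channels unblocked, so could they inflate the peak? At −30 mV they are only slightly activated, and they open more slowly than sodium channels, which peak within about a millisecond at 37 °C. Their contribution at that moment would be roughly tens of picoamps against several nanoamps, too little to alter the comparison.

Expect about 60% greater amplitude in the near-tetraploid cells, with essentially the same pA/pF. For example, 4 nA in a 20 pF diploid cell becomes 6.4 nA at 32 pF, both giving 200 pA/pF.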